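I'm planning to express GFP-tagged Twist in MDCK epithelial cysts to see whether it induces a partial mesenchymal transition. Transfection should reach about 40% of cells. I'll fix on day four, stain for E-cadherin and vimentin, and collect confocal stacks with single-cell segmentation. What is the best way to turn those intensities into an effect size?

An effect size needs a baseline, and the handiest one in a mosaic sample is in direct contact with the treatment. Anything that responds while serving as a control gets its response deducted from yours. Worm researchers run into this with L-glucose, which cannot be metabolised but can still mimic ordinary glucose, making a real effect look small.

Your GFP-negative cells share junctions and medium with the Twist cells. If they lose E-cadherin too, you will underestimate the change, and if they lose more, Twist will appear to reinforce the epithelium. I can't say that Twist does this, but there is qualitative evidence of that pattern with GFP-FAK in carcinoma spheroids.

Treat the negatives as an exposed group that could carry most of the phenotype and reverse an internal comparison. Grow separate GFP-only cysts of similar size and transfection efficiency, and keep imaging settings identical. For each marker, calculate test minus control at matched positions for all cells, then positives, then negatives. The last contrast should tell you whether the suspicion applies. Do this per independent transfection, and lead with the whole-population result.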